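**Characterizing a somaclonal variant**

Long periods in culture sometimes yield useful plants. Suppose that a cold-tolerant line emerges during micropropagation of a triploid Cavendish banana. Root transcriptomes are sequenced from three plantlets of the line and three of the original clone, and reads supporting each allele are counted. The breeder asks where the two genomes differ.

Conventional filtering keeps only differences shared by every replicate, which can discard even the line's commonest deletion. Plantlets may be chimeric or carry different deletions, so one intact sample can veto a real event. Reserve that filter for point markers. For large events, compare each plantlet individually with the parent, seeking complete or partial loss of parental heterozygous alleles across adjacent genes. Retain regions seen only once. Confirm allele loss and copy number in DNA, then genotype dozens of plants and several organs, with parental controls, to establish prevalence and chimerism.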